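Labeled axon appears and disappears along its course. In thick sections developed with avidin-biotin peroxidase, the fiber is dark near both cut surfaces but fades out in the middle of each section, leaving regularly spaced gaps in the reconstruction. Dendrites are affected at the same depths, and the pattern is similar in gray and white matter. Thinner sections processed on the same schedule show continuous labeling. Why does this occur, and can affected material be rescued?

This is almost certainly incomplete reagent penetration. The avidin-biotin-peroxidase complex is large and enters from both cut faces, so the middle of a thick section is reached last. Continuous labeling in thinner sections shows that the fill is good, and the similar pattern in gray and white matter argues against myelin as the main barrier.

Rescue is often possible because the tracer in the core should still be there, although existing DAB product can hinder access. Photograph or trace what you have, then try one expendable section:

1. If it is mounted, soak off the coverslip in buffer for aqueous mountant, or in xylene followed by descending alcohols for DPX. Dehydrated tissue responds less well, and osmicated, resin-embedded tissue is effectively beyond restaining.
2. Equilibrate in 30% sucrose, freeze and thaw two or three times over liquid nitrogen, and wash.
3. Incubate free-floating in fresh ABC with 0.3 to 0.5% Triton X-100 for 48 to 72 hours at 4 °C with agitation. Leave out azide, which inhibits peroxidase.
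4. Wash thoroughly, then soak in DAB without peroxide for 20 to 30 minutes so that it reaches the core.
5. Add hydrogen peroxide to about 0.003 to 0.01% and develop slowly, watching the background.

A less likely cause is rapid development consuming substrate near the surfaces. To distinguish the two, repeat only the DAB steps on a recently processed wet section. If the gaps fill, the enzyme was already there.

For new material, use the same permeabilization and long incubation from the start, or resection at the thickness that already works. Fluorescent streptavidin is smaller and penetrates better if confocal reconstruction suits you. For electron microscopy, omit Triton and rely on freeze-thaw and 50 to 70 µm sections.

If rescue fails, bridge gaps only where direction and caliber make the match unambiguous. Mark those segments as inferred and exclude them from bouton density measurements.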